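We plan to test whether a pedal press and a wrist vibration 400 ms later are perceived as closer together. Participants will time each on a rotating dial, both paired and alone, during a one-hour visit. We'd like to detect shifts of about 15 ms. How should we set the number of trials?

First consider what those trials will be pooled into. A combined figure hides any subset that behaves differently. Seedlings moved onto the inhibitor fluridone branch more on old root and less on new, yet the total may barely move.

I suspect that your subset will be reports of the wrong event, which occur with keys and tones. At 400 ms, a rate of 4% would move each mean inward by about 16 ms, supplying your whole target without any perceptual change.

No number of trials lets means separate those explanations, so size the study for model comparison. Simulate individuals under null, false-report mixture and causal-inference models, using your delay and pilot baseline variances. Increase trials until fitting reliably recovers the generating model and its parameters. Then compare those models by AIC on each participant's untrimmed reports.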